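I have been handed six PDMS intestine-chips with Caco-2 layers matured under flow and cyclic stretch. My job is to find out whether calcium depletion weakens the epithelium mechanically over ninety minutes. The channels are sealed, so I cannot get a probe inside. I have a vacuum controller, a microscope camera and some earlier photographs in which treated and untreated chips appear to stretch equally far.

Those photographs cannot settle it, since PDMS sets the extent of stretch almost regardless of the cells. I need the speed of return. Soft tissue can still add considerable damping, perhaps making recovery half again as slow. My controller sets load, so the quantity to fit is the retardation time, τ_c.

First I'll check that steady strain is linear in pressure. Then I'll hold 10% stretch, vent abruptly and film at twenty frames per second for at least five seconds, watching focus. After any instantaneous jump, I'll fit landmark strain to ε(t) = ε_rest + A·exp(−t/τ_c) and inspect the residuals. I'll repeat this throughout treatment, with untreated chips alongside.

The essential reference is each chip without cells. I'll trypsinize for about an hour, confirm removal and remeasure without touching the tubing. Weakening should move τ_c toward that baseline by more than my scatter, while controls hold steady. It won't give me a Young's modulus.

Other labs have had mixed results, so I'll test the seeded versus stripped difference first and reserve a treated chip for junction imaging.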